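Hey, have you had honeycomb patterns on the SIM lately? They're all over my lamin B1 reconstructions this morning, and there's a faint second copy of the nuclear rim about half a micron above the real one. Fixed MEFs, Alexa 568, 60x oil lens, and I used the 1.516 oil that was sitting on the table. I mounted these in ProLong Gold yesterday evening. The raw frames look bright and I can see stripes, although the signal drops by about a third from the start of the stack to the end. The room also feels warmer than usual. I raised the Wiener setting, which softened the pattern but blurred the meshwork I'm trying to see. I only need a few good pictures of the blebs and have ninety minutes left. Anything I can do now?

Try a higher-index oil first. A ghost rim with honeycomb usually means spherical aberration from an index mismatch. Warmth lowers the oil's index, and overnight ProLong Gold is still curing.

1. Spend twenty minutes on oil. Clean the lens and coverslip, then try 1.518 and 1.520 on spare cells. View a tiny bright spot in XZ and keep the oil giving the most symmetrical flare and weakest ghost. If both are worse, try 1.514.
2. Reduce bleaching, since losing a third can add to the pattern. Lower the laser power a little and take 2 to 3 µm stacks at 125 nm steps, choosing blebs near the coverslip.
3. Return the Wiener setting to its usual value, since raising it only hides the artifact, and check that you're using the right OTF for the 568 channel.
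4. If the pattern persists, spend five minutes on beads or a previously good slide. If that fails too, tell the facility manager, as the warmth may have shifted the alignment.

Save the last forty minutes for pictures. If SIM still misbehaves, take widefield stacks and deconvolve them, which will show the blebs, though not the fine meshwork. For that, rebook once the slides have cured for another two days, flat and dark at room temperature.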